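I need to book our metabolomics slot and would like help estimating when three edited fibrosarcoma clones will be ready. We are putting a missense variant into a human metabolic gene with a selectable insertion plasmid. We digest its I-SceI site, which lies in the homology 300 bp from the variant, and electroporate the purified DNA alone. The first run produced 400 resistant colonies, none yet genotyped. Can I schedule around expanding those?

Your donor was cut before delivery, and close to the variant. Pre-cutting can make targeted clones vanishingly rare in these cells, and nearby edits are usually lost, so hold the booking.

Move the site about 1 kb from the variant, within the homology, and electroporate circular donor with a nuclear-localized I-SceI expression plasmid. Divide clones wanted by the targeted and retention fractions. Assuming one per thousand and two thirds, three clones require about 4,500 colonies. These estimates are thinly supported, so run a pilot and book once sequencing confirms edited clones.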